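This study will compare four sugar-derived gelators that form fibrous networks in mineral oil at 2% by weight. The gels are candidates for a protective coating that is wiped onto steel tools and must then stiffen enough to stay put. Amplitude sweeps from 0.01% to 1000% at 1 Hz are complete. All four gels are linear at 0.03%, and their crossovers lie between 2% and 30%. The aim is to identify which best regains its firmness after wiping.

The primary outcome will be recovery after 700% strain, with recovery after 100% as a secondary outcome. Merely passing the crossover is insufficient, because a flowing gel may retain much of its network. Near-complete healing under those conditions can give way to very little at the larger strains of wiping. Crossover values will therefore play no part in ranking.

Recovery will be calculated as 100 × recovered G′ / G′₀, where G′₀ is that specimen's stable modulus before any breaking. All probing will use 0.03% and 1 Hz.

One series per gel will ascend from 100% to 700% in seven equal steps, each lasting 3 minutes and followed by 30 minutes of probing. The reported outcomes will come from fresh specimens cycled four times at 100% or 700%, with 10-minute breaks and 50-minute rests. An intermediate amplitude will be added where the series shows roughly half recovery. If any modulus is still rising, every rest will be extended.

Edges will be inspected, and poor recoveries verified on roughened plates. The 700% limit has little evidence behind it, so the full recovery curves will also be shown.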